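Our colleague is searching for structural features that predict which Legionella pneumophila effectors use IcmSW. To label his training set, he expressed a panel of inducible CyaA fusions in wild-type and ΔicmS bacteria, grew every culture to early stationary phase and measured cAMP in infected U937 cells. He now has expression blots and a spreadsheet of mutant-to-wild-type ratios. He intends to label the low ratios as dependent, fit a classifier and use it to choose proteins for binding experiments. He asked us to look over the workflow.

Each cAMP value arises when a fusion passes through the Dot/Icm apparatus and meets host calmodulin, so it depends on the condition of the apparatus as well as on the effector. In ΔicmS bacteria entering stationary phase, ClpAP removes the coupling protein DotL. Wild-type bacteria of the same age retain it. His ratios therefore mix adaptor dependence with a general export defect, which expression blots cannot reveal.

Independent effectors may consequently be labeled dependent, and the classifier would learn from those errors. There is no established correction factor, so he should regenerate the labels before fitting anything.

First, he should sample both strains each hour from early exponential into stationary phase and blot equal cell amounts for DotL. This ties the start of the decline to his own density readings.

Next, he should add IPTG to early exponential cultures and allow about 2.5 hours for comparable, detectable expression. The essential change is to harvest in late exponential phase, with density still rising and mutant DotL undiminished. The apparatus is already working by then. If induction would run too late, it should begin earlier.

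He should then wash the bacteria, spin equal numbers onto differentiated U937 cells and measure cAMP at one hour. Every batch needs RalF and SdeA fusions in both strains, plus a secretion-deficient strain for background. Relative export is (mutant cAMP − background) / (wild-type cAMP − background).

A batch should enter the training set only if independent RalF is near one and dependent SdeA is far lower. A RalF deficit despite equal expression means repeating it with younger cultures. Testing RalF at both phases would also show roughly how distorted the original spreadsheet was.

With those labels in hand, he can fit the classifier and select his binding candidates.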